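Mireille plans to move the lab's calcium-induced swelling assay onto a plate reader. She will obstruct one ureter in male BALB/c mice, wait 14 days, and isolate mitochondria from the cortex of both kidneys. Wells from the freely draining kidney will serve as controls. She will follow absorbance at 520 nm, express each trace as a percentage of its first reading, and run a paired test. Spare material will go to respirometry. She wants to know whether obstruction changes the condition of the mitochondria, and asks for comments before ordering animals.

The most important change is to the animal order, which needs to include shams. In these mice at day 14, mitochondria isolated from the draining kidney are impaired too, with about half the sham rate of ADP-stimulated respiration on succinate. Her paired test estimates (obstructed − sham) − (draining − sham), so anything that changes equally on both sides drops out.

Her scaling adds a second problem. Starting absorbance may be so low on both sides that they are hard to tell apart, although the evidence for that is limited. Setting every first reading to 100% would erase any such gap from sham. Her own unscaled readings will show whether it is there.

I recommend these revisions:

1. Perform sham operations alongside the obstructions, harvest at the same interval, and take the kidney on the matching side.

2. Prepare sham, draining and obstructed cortex in the same way, and load the wells at equal protein concentration.

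3. Report absolute absorbance at 520 nm, including the reading before calcium goes in.

4. Test the spare material on succinate plus rotenone as well as pyruvate plus malate. The draining side looks normal on the latter, so that result alone would falsely reassure her.

5. Analyze each endpoint as three groups, keeping track of which kidneys share a mouse. Obstructed minus sham estimates the effect of obstruction, and draining minus sham shows how far her proposed control has moved.

6. Treat the draining kidney as a reference only for an endpoint whose confidence interval against sham excludes a meaningful change at day 14. A normal protein yield does not qualify it for the swelling assay.

The plate reader work should go ahead once shams are added, with unscaled absorbance against sham as the main comparison.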